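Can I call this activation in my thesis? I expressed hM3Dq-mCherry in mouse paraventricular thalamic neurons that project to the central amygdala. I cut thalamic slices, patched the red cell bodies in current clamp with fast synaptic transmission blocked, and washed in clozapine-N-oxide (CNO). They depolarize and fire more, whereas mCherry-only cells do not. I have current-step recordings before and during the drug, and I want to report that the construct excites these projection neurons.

Compare each cell's firing before and during CNO at identical current steps, then test whether the change exceeds that in your mCherry controls. If it does, you can call it activation.

The word becomes risky when people apply CNO to hM3Dq-bearing terminals and assume that release increases. Evoked transmission can fall instead. Evidence for that is narrow and reports conflict, so anyone making a terminal claim should check synaptic currents in their own pathway. You recorded from cell bodies and are claiming that they fire more, which is exactly what you measured.

Carry on with the standard analysis. Apply the same recording-quality criteria to both groups. For each cell, subtract baseline membrane potential from its value in CNO, plot spike count against injected current, and find the smallest current that triggers a spike. Compare the changes between groups with two-sided tests, accounting for cells from the same mouse. Then report that hM3Dq activation increased the excitability of these neurons. That statement needs no additional release experiment.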